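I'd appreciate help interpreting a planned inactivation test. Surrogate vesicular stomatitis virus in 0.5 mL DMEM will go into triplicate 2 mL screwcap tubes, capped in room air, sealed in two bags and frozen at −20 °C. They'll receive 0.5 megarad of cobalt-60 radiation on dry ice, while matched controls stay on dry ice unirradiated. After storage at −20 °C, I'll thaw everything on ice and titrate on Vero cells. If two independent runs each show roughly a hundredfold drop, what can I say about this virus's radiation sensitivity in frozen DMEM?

Your controls share the freezing, dry ice, storage and thawing, so a drop measured against them is attributable to irradiation, and two independent runs show that it repeats.

One thing to weigh is whether ozone formed in the trapped air contributes enough killing to make the result depend on your tube size. The headspace holds about 1.5 mL of air, or roughly 2 mg, against 500 mg of medium, so it absorbs only about 0.4% as much energy. At 5 kGy, that makes at most something like ten nanomoles of ozone. During exposure, nearly all the virus is locked in ice where the gas cannot reach it. Any ozone remaining at thawing meets hundreds of nanomoles of readily oxidised amino acids in the DMEM, which would consume it. A somewhat larger or smaller air space would therefore make no difference that your titration could resolve.

A hundredfold drop is two logs, and dividing the dose by two gives the dose per log, assuming the approximately exponential survival usual for irradiated viruses. The frozen state belongs in the description, because ice restricts radical movement and protects virus relative to liquid medium.

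You can say that 0.5 megarad (5 kGy) of cobalt-60 radiation reduces this virus's infectivity by about 99% in frozen DMEM on dry ice, corresponding to a decimal reduction dose of roughly 0.25 megarad (2.5 kGy).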